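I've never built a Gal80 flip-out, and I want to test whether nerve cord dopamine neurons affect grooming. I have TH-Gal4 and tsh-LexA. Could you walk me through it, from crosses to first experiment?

Use tsh-LexA to drive FLP, removing Gal80 mainly in the cord so that TH-Gal4 works there. You need tubP-FRT-Gal80-FRT, LexAop-FLP and UAS-CsChrimson-mVenus.

Check insertion chromosomes, then use balancers to build one stock carrying TH-Gal4 and tsh-LexA, and another carrying the rest. Allow two months, or request the second ready-made. Cross them at 25°C.

Stain about ten brains and cords for Venus and TH. Expect cord labelling, but count brain cell bodies too, since a few can remain, depending on the driver. If any do, attribute grooming effects to the combined population until you can test those cells separately or exclude them. Flies lacking LexA should be blank.

Keep adults dark on 0.4 mM all-trans-retinal for three days. Film about 20 per genotype under infrared, giving ten-second red light periods, alongside no-LexA and no-Gal4 controls. Score blind, and include dusted flies, since suppression is hard to see when grooming is rare. Follow with GtACR1 to test necessity.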